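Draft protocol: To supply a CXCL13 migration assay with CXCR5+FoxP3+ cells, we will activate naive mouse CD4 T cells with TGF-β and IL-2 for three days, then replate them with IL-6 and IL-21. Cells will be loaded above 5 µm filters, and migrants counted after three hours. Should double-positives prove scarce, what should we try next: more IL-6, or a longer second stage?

Comments: The draft installs one trait and then applies a separate recipe for another, assuming that the first will stay put. But a newly induced state can be undone by signals for a competing one, and pushing harder then exchanges one trait for the other.

Here the vulnerable trait is culture-induced FoxP3. After IL-6 and IL-21, most CXCR5+ cells will lack it, so you could credit regulatory cells with migration performed by others. Both proposed rescues increase exposure to the cause. Tregs sorted from immunised mice tolerate these cytokines, but yours are made in the dish.

Try dropping the second stage. In naive mouse cells, TGF-β happens to induce both markers, and the IL-2 that the cells secrete sustains FoxP3 while allowing CXCR5.

1. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28, each at 2 µg/mL, and seed 4×10⁴ naive cells in 200 µL complete RPMI per well.
2. Include TGF-β, anti-IFN-γ and anti-IL-4 immediately, titrating from 5 ng/mL for the cytokine and 10 µg/mL for each antibody.
3. Leave out IL-2, anti-IL-2, IL-6 and IL-21, and do not replate.
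4. Harvest on day 3.5, expecting roughly 40% or more double-positives, and stain both input cells and migrants for CXCR5 and intracellular FoxP3.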